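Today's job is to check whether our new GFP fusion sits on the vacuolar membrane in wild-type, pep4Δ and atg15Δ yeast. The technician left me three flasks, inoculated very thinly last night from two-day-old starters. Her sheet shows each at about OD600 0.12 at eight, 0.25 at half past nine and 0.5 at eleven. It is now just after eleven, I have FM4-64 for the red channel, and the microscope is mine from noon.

I should use the normal 30-minute chase on all three flasks. The genotypes and the old starters made me pause, because dye moves slowly to the vacuole in early stationary cells. For such cultures I would set aside about 3 hours for wild type and test these two mutants individually, since their labelling is often unfinished by then.

What counts, though, is the state of the cells when I stain them. They have grown overnight and are doubling about every 90 minutes, so they are plainly in log phase. Several extra hours would only cost me my booking and let the cultures grow denser.

I will pulse the three samples together now, wash out the dye, and shake them in growth medium at 30 °C for half an hour. At noon I will collect green, red and transmitted light images with matching settings. After my routine look to see that the red rings surround the visible vacuoles, I can use them as the reference for where the fusion sits.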